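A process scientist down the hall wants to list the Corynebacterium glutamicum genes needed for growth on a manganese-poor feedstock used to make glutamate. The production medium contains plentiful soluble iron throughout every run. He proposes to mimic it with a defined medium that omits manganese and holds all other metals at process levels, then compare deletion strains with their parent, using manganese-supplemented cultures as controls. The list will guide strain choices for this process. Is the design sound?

Yes. Omitting only manganese can mislead when the aim is to find any gene that helps during manganese scarcity: 1 µM iron abolishes the growth defect of Staphylococcus aureus ΔrsaC, and comparable rescue is conceivable in other bacteria. That aim would call for an iron-free comparison.

His fermenters, though, always have abundant iron. A defect that disappears with iron would cost him nothing in production, and removing iron could fill his list with irrelevant genes. He should keep iron at the process concentration, omit only manganese, and screen as proposed.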